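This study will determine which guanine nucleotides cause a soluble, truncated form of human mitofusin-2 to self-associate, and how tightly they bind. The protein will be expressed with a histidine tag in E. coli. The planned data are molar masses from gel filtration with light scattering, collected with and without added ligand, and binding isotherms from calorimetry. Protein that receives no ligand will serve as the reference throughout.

The reference must be an empty monomer, and the early purification buffers largely decide whether it is. Conventional buffers with about 400 mM salt and 5 mM magnesium yield MFN2 that retains host nucleotide and has mostly dimerized already. This would conceal induced assembly and depress binding stoichiometry.

Preparation. We will therefore use high salt and withhold magnesium until the last column. Both changes will be made because their individual contributions are unknown. Work will proceed at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol in stages 1–4.

1. Cells will be lysed in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. The loaded Ni-NTA resin will be washed with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then eluted with imidazole raised to 300 mM.
3. The eluate will be dialyzed overnight against 20 mM HEPES and 800 mM NaCl, with protease if the tag is cleavable.
4. Following cleavage and protease removal, protein will be reloaded onto Ni-NTA in dialysis buffer and recovered with wash buffer.
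5. Gel filtration will transfer it into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, with DTT omitted for calorimetry.

Acceptance. Untreated protein must measure roughly 50 kDa by light scattering. Because monomers can also hold GDP, a denatured aliquot must show no GDP or GTP by ion-pair reversed-phase HPLC at 254 nm. Failing batches will receive longer high-salt washing and dialysis, an untested remedy, and be reassayed.

Measurements. We will incubate 50 µM protein with 500 µM ligand for two hours at room temperature. GTP and GDP·BeF₃⁻ should give dimers, whereas GDP, GTPγS and GMPPNP should leave monomers. Titrations will begin with 80 µM protein and 1–2 mM nucleotide in the syringe. Even empty protein can fit to stoichiometries between one-half and one, so HPLC will decide occupancy.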